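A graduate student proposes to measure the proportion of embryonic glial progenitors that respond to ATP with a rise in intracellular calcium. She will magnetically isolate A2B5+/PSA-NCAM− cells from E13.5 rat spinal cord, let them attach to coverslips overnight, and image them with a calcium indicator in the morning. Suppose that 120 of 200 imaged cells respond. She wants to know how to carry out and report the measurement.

Question 1. When does an A2B5+/PSA-NCAM− fraction fail to represent glial progenitors, and does that apply to her?

Answer. It fails when the source is embryonic rat dorsal telencephalon. Some neurons in that region have A2B5 on their surface, and the fresh fraction consists mostly of βIII-tubulin+ cells. Those preparations need seven days in bFGF on fibronectin/laminin, with two passages, before use as progenitors. Her source is spinal cord, where this marker combination does isolate glial progenitors. She can use the cells as they come from the sort.

Question 2. What steps take her from tissue to a response rate?

Answer. She follows the ordinary procedure.

1. She dissects the cords, removes the meninges, and dissociates the tissue into single cells.
2. She depletes PSA-NCAM+ cells and then collects the A2B5+ cells.
3. She plates them on coated coverslips in her normal progenitor medium and leaves them overnight.
4. She loads the indicator, washes, and records a resting baseline.
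5. She applies buffer alone and then ATP, keeping the imaging settings constant.
6. She subtracts background and calculates (F − F₀)/F₀ for each cell, where F is its fluorescence and F₀ is its baseline.
7. She counts the cells that cross a threshold chosen beforehand and divides by the number analyzed.

Independent cell preparations serve as her biological replicates, as in any imaging experiment.

Question 3. What should she conclude from the supposed counts?

Answer. The response rate is 120/200, or 60%. The denominator represents the population she set out to study, so the usual reading holds, and the 80 remaining cells are scored as progenitors that did not respond under these conditions. She should image on the morning after isolation and report such a result as an ATP response in 60% of that preparation's spinal cord glial progenitors.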